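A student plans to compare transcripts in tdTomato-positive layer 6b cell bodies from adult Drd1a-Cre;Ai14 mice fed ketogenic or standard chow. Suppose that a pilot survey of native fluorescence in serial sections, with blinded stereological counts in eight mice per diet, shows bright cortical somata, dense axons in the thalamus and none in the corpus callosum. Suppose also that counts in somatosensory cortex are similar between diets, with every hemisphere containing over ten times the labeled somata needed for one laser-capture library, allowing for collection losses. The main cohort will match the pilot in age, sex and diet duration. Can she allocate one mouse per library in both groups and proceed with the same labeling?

We need the label to mark a comparable population under both diets, and we need each mouse to supply a library on its own. A Cre line characterized on ordinary chow could behave differently if ketosis altered activity of the Drd1a promoter. In Ai14, however, recombination is permanent and tdTomato is then driven by a constitutive promoter, so reduced Drd1a expression would not erase the label. The diet could still recruit new cells or dim the reporter, but substantial gains or losses should have appeared in blinded counts from eight mice per group. To hide a large change behind similar totals, we would need recruitment and loss to cancel, and nothing suggests that.

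Next we look at identity. Dense thalamic axons and an unlabeled callosum fit the corticothalamic subset of layer 6b that this line is expected to mark. The absence of callosal axons costs us nothing, since she is collecting cortical somata. Laser capture will include a little neighboring neuropil, as it always does, so we read the libraries as strongly enriched for these neurons.

Then we turn to yield. Each hemisphere holds over ten times the requirement after collection losses, so even a mouse with half the lowest pilot count would leave a fivefold margin from one side. Soluble tdTomato can fade or leach during preparation for capture, but we start with bright native fluorescence and a large surplus, and preserving signal and RNA is part of routine capture work. The main cohort also matches the pilot in age, sex and diet duration, so we are not extrapolating to animals with a different labeling history.

Pooling would therefore solve no shortage and would reduce the number of independent replicates. We see little risk of inadequate or diet-biased labeling, and she can proceed with the same labeling and one mouse per library in both groups.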